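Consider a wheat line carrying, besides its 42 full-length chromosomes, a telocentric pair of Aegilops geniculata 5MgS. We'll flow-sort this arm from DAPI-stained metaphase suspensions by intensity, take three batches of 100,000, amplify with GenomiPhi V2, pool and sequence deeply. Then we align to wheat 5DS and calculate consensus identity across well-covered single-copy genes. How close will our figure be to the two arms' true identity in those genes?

The main concern is wheat DNA entering the sort, since 5DS reads would push identity upwards. A short-arm telocentric holds roughly 200 to 300 Mb, against about 500 to 900 Mb for intact wheat chromosomes, so it should form a distinct DAPI peak. Some fragments and separated chromatids will enter the gate, but they come from across the genome. Even at 10 to 20% contamination, the wheat group 5 short arms would supply only a few percent of reads at a target gene, whereas changing the consensus requires about half.

GenomiPhi amplifies unevenly, but its polymerase proofreads, and pooling three reactions from 100,000 arms each prevents individual errors from dominating. Its bias mainly determines which genes are well covered.

Alignment could favour conserved sequence, but genes from these close relatives should differ by only a few percent, which ordinary mapping settings largely tolerate.

The figure should therefore be close to the true identity in those genes, probably within a few tenths of a percentage point as a rough estimate, with any residual bias slightly upwards. It describes the well-covered single-copy genes and should not be extended to the arms' repetitive DNA.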